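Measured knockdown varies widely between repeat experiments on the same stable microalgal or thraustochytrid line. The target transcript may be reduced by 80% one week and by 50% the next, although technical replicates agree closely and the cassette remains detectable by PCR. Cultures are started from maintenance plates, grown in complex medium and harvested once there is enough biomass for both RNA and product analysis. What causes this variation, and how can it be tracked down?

The likeliest cause is harvesting in different physiological states, since both target expression and the hairpin promoter can change as nutrients run out. In Schizochytrium, knockdown can also fade with culture age despite a steady promoter, possibly because it lacks the RNA-dependent RNA polymerase that amplifies silencing.

- Standardise the harvest by using a fixed inoculum density, medium batch and sampling time, with the parent grown alongside.
- Check raw Cq values for a shifting reference gene, and normalise to two or three validated ones.
- Start from frozen stock, because plate cultures can become mixed or silence the cassette while remaining PCR-positive.

To separate these, grow the parent, frozen stock and current plate culture in triplicate, sampling in exponential, transition and stationary phases. Variation with phase implicates timing, variation that disappears on renormalising implicates the reference, and weaker knockdown from plates indicates drift. For drift, isolate single colonies, retest and bank the best.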